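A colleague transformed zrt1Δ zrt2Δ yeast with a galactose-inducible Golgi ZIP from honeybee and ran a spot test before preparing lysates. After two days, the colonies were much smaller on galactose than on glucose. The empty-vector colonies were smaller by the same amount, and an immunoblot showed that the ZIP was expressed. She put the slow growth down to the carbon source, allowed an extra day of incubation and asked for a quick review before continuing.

A hasty reviewer might call these small colonies zinc toxicity, and would be crediting the transporter with something that also happens without it. That concern belongs to cases where inducing an ER or Golgi ZIP makes cells grow worse than the vector control on the same medium. Zinc released into the cytosol may then be the cause, even in an uptake mutant, and rescue by the cell-permeable chelator TPEN is the test to run.

Here the two strains slow down equally, so there is no transporter-dependent defect to rescue. Yeast commonly grows more slowly on galactose, and her reading is correct.

She should keep the longer incubation, photograph both strains together and record that induction caused no detectable growth defect relative to the vector. She can then prepare her lysates as planned, harvesting at matched culture densities and comparing equal amounts of protein. Equal growth neither demonstrates nor excludes zinc transport, so that question remains for her biochemical assays.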